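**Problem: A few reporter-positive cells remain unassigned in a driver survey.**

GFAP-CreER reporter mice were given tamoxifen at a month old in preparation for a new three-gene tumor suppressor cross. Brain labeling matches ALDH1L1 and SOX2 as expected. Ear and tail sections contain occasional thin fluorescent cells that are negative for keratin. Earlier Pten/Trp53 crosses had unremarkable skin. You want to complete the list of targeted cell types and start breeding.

Co-stain for CD31, then search vessel by vessel for reporter, confirming overlap by confocal microscopy. Prioritize head, extremity and perianal skin across several mice. Report the endothelial fraction labeled; zero in 3,000 cells puts it below roughly 0.1%.

Panels built around GFAP expression leave endothelium unidentified, and rarity does not make it harmless. Sparse endothelial recombination can cause angiosarcoma in nearly all Pten/Trp53/Ptpn12 mutants while Pten/Trp53 mutants remain free of vascular skin lesions. This is documented for one line only, so test yours and treat labeling as a risk.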